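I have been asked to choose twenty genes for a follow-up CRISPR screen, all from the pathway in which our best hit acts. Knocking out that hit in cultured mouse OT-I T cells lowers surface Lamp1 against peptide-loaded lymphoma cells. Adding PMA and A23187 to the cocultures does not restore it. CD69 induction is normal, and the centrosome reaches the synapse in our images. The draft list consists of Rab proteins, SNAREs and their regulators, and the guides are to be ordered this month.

That list assumes the failure lies in the granule machinery, which I don't yet know. The drugs bypass proximal TCR signalling, but strong degranulation still needs integrin-mediated target contact. Cells lacking talin would give this same picture, centrosome included. Our images also show only cells that managed to attach. I could spend the whole screen on the wrong pathway, so I will locate the defect first.

1. I will measure Lamp1 and CD69 at 90 minutes in both genotypes with no stimulus, drugs alone, loaded targets alone, and both. I will start with 10 ng/mL PMA and 1 µM A23187, titrate peptide, and include 10 µg/mL LFA-1-blocking antibody and its isotype control. Results differ between labs, so I need to check how much our control cells depend on contact.

2. I will subtract drugs-only Lamp1 from drugs-plus-targets Lamp1. This is the decisive comparison. Losing just that increment suggests faulty contact. A weaker drugs-only response suggests faulty secretion, provided controls rise clearly above background.

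3. I will mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Conjugation is double-positive flow events divided by all T cell events.

4. I will compare peptide-MHC beads with beads carrying both peptide-MHC and ICAM-1, since separate beads give no boost. A missing boost implicates the LFA-1 pathway.

5. If integrins are implicated, I will test adhesion to ICAM-1 and measure pulling with DNA tension probes. Cells can bind without pulling, although a distinct role for force is less certain than the need for contact.

I should also stain the targets for ICAM-1. Without it, LFA-1 blockade may do nothing even though other integrins matter.

The draft list goes ahead if contact proves intact. For now, I will report that the gene is needed for efficient target-induced degranulation, that the drugs do not rescue it, and that adhesion, granule delivery and fusion remain candidates.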